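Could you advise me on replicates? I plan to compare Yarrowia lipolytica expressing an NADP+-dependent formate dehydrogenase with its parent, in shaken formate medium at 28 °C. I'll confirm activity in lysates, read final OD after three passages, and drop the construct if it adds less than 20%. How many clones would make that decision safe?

Before counting clones, notice that you are judging a change in redox supply by its net effect. Extra reducing power can both feed and injure respiring cells, and replication cannot separate effects that cancel.

Formate inhibits complex IV, generating reactive oxygen species (ROS), and surplus NADPH may leak more electrons to oxygen. You could measure zero gain very precisely and discard a useful enzyme. Labs report mixed results, so check whether yours hides its benefit behind oxidative damage.

Use at least three independent clones per strain, each with and without 10 mg/L butylated hydroxytoluene, matching the acetone in controls. Divide the engineered-to-parent biomass ratio with antioxidant by the ratio without, and calculate the confidence interval on the log scale. Measure ROS too, since a negative result is inconclusive if they stay high. Keep the construct if the quotient is convincingly above one and the protected engineered strain beats the protected parent.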